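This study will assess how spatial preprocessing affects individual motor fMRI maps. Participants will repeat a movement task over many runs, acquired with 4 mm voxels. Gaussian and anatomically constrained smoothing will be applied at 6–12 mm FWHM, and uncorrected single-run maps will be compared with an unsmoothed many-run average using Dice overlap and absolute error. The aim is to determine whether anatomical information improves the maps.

A quick comparison would declare constrained smoothing an improvement, although both smoothers score below no smoothing when this reference includes the scored runs. We will therefore include unsmoothed maps and build references from other runs only.

Constrained smoothing also averages fewer voxels at equal FWHM, which is a possible contributor to its lead. We will smooth white noise on each participant's grid, narrow the Gaussian until residual gray matter variance matches, and rescore. We will credit anatomy only for a lead that remains, and recommend constrained smoothing only where it also outperforms no smoothing.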